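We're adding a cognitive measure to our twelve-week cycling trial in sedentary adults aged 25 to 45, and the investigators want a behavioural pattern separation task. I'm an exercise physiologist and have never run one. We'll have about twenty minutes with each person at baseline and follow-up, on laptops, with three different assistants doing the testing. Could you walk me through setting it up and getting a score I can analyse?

Use the Mnemonic Similarity Task, which is free from Craig Stark's lab at UC Irvine, with images and instructions. Participants make indoor/outdoor judgments on 128 objects, then see 192 pictures (64 repeats, 64 similar lures and 64 new foils) and answer "old", "similar" or "new". At the standard two seconds per picture with a half-second gap, it takes about 13 minutes plus instructions. If that proves tight, the lab's optimised version, the oMST, is considerably shorter and includes guided practice. Use the same version throughout.

Give each person a different image set at each visit, such as Sets 1 and 2, counterbalancing the order within each trial arm. The test can't be a surprise twice, so tell everyone about it both times.

Have the assistants use one script or the instruction video, plus a short practice with separate pictures, because misunderstanding "similar" can ruin a score. Keep them blind to allocation, and keep the laptop, quiet room, time of day and ideally the assistant constant for each person. Test before any fitness assessment and at least 24 hours after hard exercise, with consistent caffeine intake, so that acute effects don't pass for training effects.

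Your score is the Lure Discrimination Index: the proportion of lures called "similar" minus the proportion of foils called "similar". For example, 0.45 minus 0.10 gives 0.35, and healthy young adults often average around 0.3 to 0.4. Don't count lures called "new" as successes, since that answer can mean the original never came to mind. Also calculate recognition, the proportion of repeats called "old" minus the proportion of foils called "old", which is usually around 0.8 and helps show whether any benefit is specific. Omit unanswered trials, and set exclusions beforehand, such as over 20% missing or recognition below 0.5.

Analyse the follow-up index by ANCOVA, with trial arm, baseline score and set order as predictors. Before starting, have each assistant test two volunteers and take those files through to a final score, checking that trial-level responses are being saved.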